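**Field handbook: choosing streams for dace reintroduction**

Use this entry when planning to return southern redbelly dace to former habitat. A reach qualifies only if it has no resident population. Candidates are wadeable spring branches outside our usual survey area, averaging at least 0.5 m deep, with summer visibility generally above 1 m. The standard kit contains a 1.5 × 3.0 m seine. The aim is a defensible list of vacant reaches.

Most crews would haul the seine and approve any reach that yields no dace. That risks stocking on top of residents, because snorkeling in such water typically detects dace two to three times as often.

1. **Measure horizontal Secchi visibility, and snorkel above 1 m.** Murkiness hurts both methods, so it doesn't in itself favor the net. Snorkeling may keep its edge to about 1 m, although evidence there is scant. At 1 m or less, use capture.
2. **Search 100–200 m upstream in daylight, at about 2 m per minute.** Cover all wadeable habitat so that small schools aren't bypassed.
3. **Try both methods twice at 10–15 likely occupied sites.** Absences in unfamiliar water need this check. Include several with 1–1.5 m visibility, alternate the order and net some fish to confirm identifications.
4. **Adjust to the results.** Raise the cutoff if snorkeling wins only in clearer water. Keep the seine if it wins or finds overlooked dace.
5. **Visit candidates twice and model occupancy.** Snorkelers miss fish too. Approve only reaches with no detections and a low estimated chance of residents.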